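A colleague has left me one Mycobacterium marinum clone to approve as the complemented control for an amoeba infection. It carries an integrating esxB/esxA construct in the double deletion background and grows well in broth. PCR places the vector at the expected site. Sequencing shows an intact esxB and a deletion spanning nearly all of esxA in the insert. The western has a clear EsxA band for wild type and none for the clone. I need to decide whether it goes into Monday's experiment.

A missing band alone would not make me reject it. When an integrative complement is genetically correct, it may make too little EsxA to detect and still enough to grow roughly like wild type. In that case I would keep the clone and expect rescue, pending an infection.

That reasoning requires an intact gene that could supply a small amount of protein. Here the native copy is gone and the insert has lost nearly all of esxA. There is no source of functional EsxA, so the empty lane means just what it seems to mean. Longer exposures or a dilution series would not change my decision, and any EsxB signal would say nothing about its missing partner. I would expect this clone to grow much like the mutant.

I will reject it as a control, record the insert defect and ask whether sibling clones were frozen. Any sibling with correct integration, an intact insert, the native deletion and normal broth growth can be tested beside wild type and the mutant.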